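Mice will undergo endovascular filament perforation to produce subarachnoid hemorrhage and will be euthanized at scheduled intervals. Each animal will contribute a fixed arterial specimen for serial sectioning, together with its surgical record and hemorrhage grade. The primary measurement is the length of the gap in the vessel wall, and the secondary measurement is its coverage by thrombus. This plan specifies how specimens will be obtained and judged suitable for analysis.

A quick analysis of bifurcation sections would score many animals as unruptured or healed when the tear was never collected. In C57Bl/6 mice, perforation usually appears to occur earlier, in the proximal intracranial internal carotid artery, near its sharp bend. Location varies among individuals and probably with strain or filament size.

Because the supporting evidence is limited, we will first map exits in freshly euthanized pilots using our strain and filament. We will advance about 2 mm beyond resistance, leave the filament in place, and trace it from the carotid canal. Resistance will not count as evidence of location.

Every study specimen will start flush with the canal's inner opening, cut under direct vision, and extend past the bifurcation to include a middle cerebral stump and the proximal anterior cerebral artery. Sectioning will begin proximally.

As these landmarks are histologically unvalidated, measurement will require a breach with intact vessel on either side. Absent or edge-touching breaches will prompt examination of the skull-base stump, and recurring failures will prompt consideration of joint bone and artery decalcification. Unlocated tears will be reported as missing data.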